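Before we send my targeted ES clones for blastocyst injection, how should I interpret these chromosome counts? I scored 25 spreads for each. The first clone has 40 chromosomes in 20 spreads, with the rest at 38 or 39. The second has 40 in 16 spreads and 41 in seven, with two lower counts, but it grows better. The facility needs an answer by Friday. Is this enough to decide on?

Yes, that is enough to choose, and I would send the first clone. It has 40 chromosomes in 80% of spreads, above the roughly 70% that many facilities ask for. A few counts of 38 or 39 usually reflect chromosomes lost during spreading, and you saw no gains.

The second has only 64% at 40, with 28% at 41. Spreading rarely adds chromosomes, so seven such counts suggest a real trisomic subpopulation. Faster growth adds to the concern, because trisomies 8 and 11 give ES cells a growth advantage, and trisomy 8 in particular impairs germline transmission. That population is likely to expand with passage.

Before Friday, I would do the following.

1. Confirm the facility's cutoff. With 25 spreads the percentage is approximate, so if they require 80%, score another 15 to 25 from your existing slides, choosing intact, well-separated metaphases.
2. Look over the first clone's images for metacentric chromosomes. Mouse chromosomes normally have terminal centromeres, so a metacentric suggests a Robertsonian fusion, which could explain a genuine 39 or hide a gain in a count of 40.
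3. Make sure you have a current mycoplasma result and confirmed targeting for the stock you are sending.
4. Choose vials as close as possible to the passage you counted, and keep some back.

Counts won't reveal small rearrangements or reliably identify Y loss. If the line is male and 39 keeps recurring, a Y copy-number assay is worthwhile, and chromosomes 8 and 11 can be checked alongside it. I wouldn't give up the injection slot to wait for that.

If the facility wants a backup, count another independently targeted clone. If you have no others, subclone the second and recount to recover a line with 40 chromosomes, making sure to pick some modestly sized colonies, since the largest are more likely to be trisomic.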